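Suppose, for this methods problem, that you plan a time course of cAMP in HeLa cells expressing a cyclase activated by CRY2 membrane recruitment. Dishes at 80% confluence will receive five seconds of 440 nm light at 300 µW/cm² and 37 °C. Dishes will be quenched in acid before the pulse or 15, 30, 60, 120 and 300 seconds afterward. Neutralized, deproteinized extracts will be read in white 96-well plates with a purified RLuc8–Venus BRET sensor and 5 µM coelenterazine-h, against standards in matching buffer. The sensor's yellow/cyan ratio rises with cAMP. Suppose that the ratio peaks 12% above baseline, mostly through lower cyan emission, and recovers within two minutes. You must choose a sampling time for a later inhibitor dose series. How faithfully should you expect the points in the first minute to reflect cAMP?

A change mostly in cyan raises the question of whether something besides cAMP is dimming the donor. Greater energy transfer itself lowers cyan, however, and simple luciferase inhibition would dim both channels together. The pulse cannot bleach the sensor or its substrate, since neither is present in the dish.

Could the extract absorb cyan light? A 12% ratio increase requires a differential absorbance of about log10(1.12) = 0.05. For flavin, taking 10,000 per molar per centimeter and an assumed 0.3 cm path, that means 0.05/(10,000 × 0.3), or about 17 µM. Assuming 2 µL of cells containing 50 µM flavin are extracted into 200 µL, you would have only 50 × 2/200 = 0.5 µM. Several times more would still fall short, and only the portion changed by illumination would count.

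Heating is also negligible. The pulse delivers 300 µW/cm² × 5 s = 1.5 mJ/cm². Even complete absorption in an assumed millimeter of medium, with a heat capacity of 420 mJ/cm² per degree, gives 1.5/420, or about 0.004 °C.

That leaves timing. Acid stops both cyclase and phosphodiesterases while preserving cAMP, so the sensor's response time cannot delay or smear the cellular time course. Assuming quenching takes two seconds, the offset is 2/15, or 13%, of your earliest sampling time and 2/30, or 7%, of the next. This could matter on a steep rise but should matter little near the peak. Uneven neutralization could shift the ratio, but it should produce scatter rather than an orderly rise and recovery. Your matched standards handle the sensor's nonlinearity, so the 12% can be converted to a concentration change.

I would therefore expect the first-minute points to reflect total cAMP at the moment of quenching faithfully, and I am fairly confident of that, although the true maximum may fall between samples. Run the time course as planned, and use the time with the highest calibrated cAMP for the inhibitor series.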